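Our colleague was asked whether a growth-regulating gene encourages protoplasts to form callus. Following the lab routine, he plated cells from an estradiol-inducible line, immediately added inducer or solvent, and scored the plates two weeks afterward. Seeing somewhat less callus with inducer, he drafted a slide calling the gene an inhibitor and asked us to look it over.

**Review.** The label is premature. Background expression may have lifted the solvent plates above normal, while induction overshot a helpful dose. He should culture wild type beside the line and compare the two directly when untreated, given solvent, and given each of several estradiol doses. An advantage without inducer, backed by elevated transcript and an independent line, would suggest that a little of the gene actually promotes callus. He should also test induction just before the first divisions alongside induction at plating, because his early treatment may have missed the more responsive stage.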